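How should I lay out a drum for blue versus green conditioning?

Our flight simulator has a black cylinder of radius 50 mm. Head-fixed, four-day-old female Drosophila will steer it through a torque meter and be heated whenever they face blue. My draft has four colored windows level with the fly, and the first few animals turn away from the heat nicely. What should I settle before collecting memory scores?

Move the window centers up to +20°. On black, eye-level or lower patterns can give almost no memory, even though flies discriminate them about equally well and avoid the heat. Retinal position appears to matter, for unknown reasons.

1. Make four alternating blue and green bars, 40° wide and 20° high, with centers 90° apart. Height above the eye is radius × tan(elevation), so your edges at +10° and +30° belong 8.8 and 28.9 mm above the eye.

2. Measure and level every head under a scaled eyepiece, holding the clamp as it sits in the rig. Frontal retinal elevation is roughly pattern elevation minus upward pitch, so a head tipped up 20° cancels your improvement. Tipping heads down is only a partial substitute for moving the windows, because lateral images barely shift.

3. Pilot centers from −20° to +30° in 10° steps, with separate flies at each. Choose by the heat-off preference index, (safe time − punished time)/total time. Compare elevations with a Kruskal-Wallis test and confirm your choice in fresh flies.

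4. If memory is weak, recheck the geometry, then Fourier-transform the pretraining heading histogram. Calculate 2 × A180/(A120 + A72), where each A is the amplitude at that angular period. A value near one suggests no spontaneous pattern preference.

5. As a second diagnostic, low-pass filter training torque at 6 Hz and count spikes more than three standard deviations from zero. Calculate (punished-quadrant spike rate − safe-quadrant rate)/overall rate. On black, this tends to peak where memory does.

The pilot matters because these angles rest on young females of one wild-type strain in one apparatus. If you later use bars differing in height, start their average at +10°. For orientation, try +20°, though the evidence is weaker. None of these values transfers to a white drum.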